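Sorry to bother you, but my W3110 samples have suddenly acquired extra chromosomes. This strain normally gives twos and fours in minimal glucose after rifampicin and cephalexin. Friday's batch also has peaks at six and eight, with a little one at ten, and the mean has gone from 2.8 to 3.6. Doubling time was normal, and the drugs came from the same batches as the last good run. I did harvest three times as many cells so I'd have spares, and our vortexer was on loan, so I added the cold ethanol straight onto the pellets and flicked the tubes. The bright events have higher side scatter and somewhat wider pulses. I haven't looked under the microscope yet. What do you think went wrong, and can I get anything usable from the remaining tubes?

Your cells almost certainly clumped during fixation. Ethanol poured onto a large pellet fixes cells together, and combinations of twos and fours give exactly your sixes, eights and tens, with higher scatter and wider pulses. A minute under the microscope should confirm it.

The spare tubes are worth trying to rescue:

- Wash one out of ethanol, resuspend it thoroughly in filtered buffer, and dilute to your usual staining density. About 0.01% Tween 20 may help.
- Vortex and pipette well. If clumps persist, try two or three five-second pulses of gentle sonication on ice, checking that the cells stay intact. A strainer will not remove bacterial doublets.
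- Run slowly and gate singlets on DNA pulse width or height against area. Treat an old good sample the same way if you have one.

Don't simply discard everything above four, because pairs of twos also hide in the four peak. Use the six peak as your indicator: if it essentially disappears and the mean holds steady as you tighten the gate, the data are reasonable for routine counting. Otherwise, or if you need to measure a small difference, repeat the culture.

Next time, split the spares into normal-sized aliquots, resuspend each completely in about 100 µL of buffer, and add 1 mL of cold 77% ethanol while mixing. Pipetting works if the vortexer is still away.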